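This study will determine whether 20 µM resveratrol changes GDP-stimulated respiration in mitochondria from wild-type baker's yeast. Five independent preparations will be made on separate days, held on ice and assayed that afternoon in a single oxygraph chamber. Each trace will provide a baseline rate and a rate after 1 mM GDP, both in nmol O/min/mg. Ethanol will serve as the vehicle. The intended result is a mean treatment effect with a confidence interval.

**Traces eligible for comparison.** The first GDP trace of every preparation will be untreated and reported separately, whatever its size. Initial stimulation can be about 2.3-fold, falling to about 1.25-fold in subsequent aliquots and remaining there for hours. Pooling that trace with two later controls could create an apparent inhibition of more than half. Counterbalancing within a preparation cannot remove an excess that occurs only once.

**Assay and outcome.** The medium will contain 2 mM ATP, 2 mM magnesium, 10 mM phosphate and 5 mM succinate, with ATP preceding succinate and phosphorylation inhibitors omitted. The outcome is the rate after GDP minus the same trace's baseline. Run number and time since isolation will be recorded.

**Run sequence.** Ethanol traces will begin 15–30 minutes after the initial trace and continue until two consecutive outcomes agree within a tolerance fixed beforehand from routine repeatability. Resveratrol and ethanol will then be interleaved in balanced order. Replication will be based on plateau variability, allowing for a signal of only about 50 nmol O/min/mg. A concluding ethanol trace must meet the same tolerance, or the preparation will be reported as unstable.

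**Estimation.** Each stable preparation will contribute one difference between its mean resveratrol and mean ethanol outcomes, using interleaved traces only. These differences will be summarized by their mean and a 95% t interval.

**Quality checks.** An early drop will not itself disqualify a preparation. Weak responses will be checked by following GDP with 1 mM ADP, which should give approximately twice baseline. Oligomycin, which should abolish GDP stimulation, will be tested after all other runs to avoid carryover.

**Limits.** The expected pattern derives from one laboratory and strain, and its cause is untested, so stability will be verified daily. Conclusions will cover the plateau only. Testing the initial response would require one first trace per preparation at a matched time after isolation.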